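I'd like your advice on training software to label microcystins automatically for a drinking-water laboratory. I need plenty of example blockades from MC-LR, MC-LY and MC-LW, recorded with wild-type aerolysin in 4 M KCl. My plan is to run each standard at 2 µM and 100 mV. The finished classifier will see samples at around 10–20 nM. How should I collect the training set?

Heavy loading is the usual way to gather examples quickly, but here it would teach your classifier the wrong shapes. In excess, all three congeners give two-level blockades that often fail to clear, unlike the events in your dilute samples.

Use 50 nM for MC-LR, and cap MC-LY and MC-LW at 25 nM. Record training data and samples at 160 mV, because the hydrophobic pair yields few, prolonged events at 100 mV. Review the current before adding more standard. Wherever two levels appear, dilute and record again, then train on the clean recordings.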